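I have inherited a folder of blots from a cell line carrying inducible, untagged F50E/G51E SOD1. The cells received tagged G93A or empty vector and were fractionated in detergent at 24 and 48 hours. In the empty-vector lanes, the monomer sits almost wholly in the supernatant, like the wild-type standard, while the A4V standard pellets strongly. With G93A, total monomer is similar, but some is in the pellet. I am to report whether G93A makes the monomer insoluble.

This construct makes me pause. Transiently overexpressed in HEK293FT cells, it becomes roughly as insoluble as A4V by two days with no disease mutant present. If that were happening here, a pellet band could not be credited to G93A. Neither good folding in a test tube nor a diffuse fluorescent fusion would reassure me.

The empty-vector lanes settle it, though. They share the construct, cells, expression level, harvest times and detergent, and the monomer behaves like wild type. The A4V lane shows that the extraction does recover insoluble protein. I can read these blots in the normal way.

I will correct each monomer band for the share of the fraction loaded, divide pellet by supernatant, and compare G93A with empty vector at each time. If the rise holds across replicates, I will write that G93A increases the monomer's insolubility in this line. I will leave open whether the two form mixed aggregates, since a spin cannot tell me that.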